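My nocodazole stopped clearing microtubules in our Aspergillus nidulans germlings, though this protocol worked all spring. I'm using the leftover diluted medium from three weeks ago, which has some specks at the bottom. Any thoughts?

The nocodazole has most likely come out of solution. It's poorly soluble in water, so those specks are probably your drug. They could also be contamination, but either way, discard that medium.

Dilute your DMSO stock to the spring concentration just before use, adding it to warm medium while vortexing and keeping DMSO at or below 1%. Run it beside a DMSO control, and expect cytoplasmic microtubules to disappear within your usual treatment time.

If they persist, suspect the stock, since DMSO absorbs water with repeated opening. Dissolve fresh powder in dry DMSO at about 5 mg/ml and freeze single-use aliquots at −20 °C. Should that fail too, try benomyl at about 2.5 µg/ml, which works well in A. nidulans, and check that your strain doesn't carry a benA resistance allele.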